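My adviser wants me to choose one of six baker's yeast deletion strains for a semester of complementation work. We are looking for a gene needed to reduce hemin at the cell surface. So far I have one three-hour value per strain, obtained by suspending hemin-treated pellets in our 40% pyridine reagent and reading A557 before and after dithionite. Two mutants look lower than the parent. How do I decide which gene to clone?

Remeasure before choosing, because your ranking may partly reflect the extraction. Yeast exposed to 40% pyridine generate extra ferrous signal, probably as their contents escape. A low mutant could simply leak less, while a real defect could be hidden. No known correction will rescue the existing numbers.

The essential change is to remove the heme with dilute pyridine and strengthen the solvent after discarding the cells.

1. Move fresh, deoxygenated reagents into an anaerobic chamber, since even a minute of air costs signal. Do not include ferricyanide.
2. For each strain and time point, incubate 5–10 OD600 units of washed cells in 500 µL phosphate-buffered saline (PBS) containing 5 µM hemin. Cover zero to several hours with independent cultures, including the parent.
3. Spin and drain the cells. **Suspend them in 600 µL of 10% pyridine in 0.2 M NaOH, allowing only 1–2 minutes.** Do not bead-beat or sonicate.
4. Centrifuge at once at maximum speed.
5. Add 500 µL of the cell-free extract to 125 µL PBS plus 375 µL of 40% pyridine in 0.2 M NaOH, for a final 20%.
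6. Cap 900 µL in an airtight cuvette inside the chamber. Record four 500–600 nm spectra within 15 minutes. Upward drift points to leakage, and downward drift to oxygen.
7. Introduce 10 µL of 0.5 M dithionite in 0.5 M NaOH and record the total-heme spectrum.
8. After blank and baseline correction, calculate percent reduced as 100 × initial A557 / dithionite A557, and fit it against incubation time.

Compare slopes, because up to about a fifth of the heme may look reduced from the outset. Verify that hemin alone gives no ferrous peak and that doubling the cells doubles the rate. This wash has not been widely validated, so inspect stability and recovery in every mutant.

Clone the gene whose deletion reproducibly lowers the slope most, then test whether restoring it restores the rate.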